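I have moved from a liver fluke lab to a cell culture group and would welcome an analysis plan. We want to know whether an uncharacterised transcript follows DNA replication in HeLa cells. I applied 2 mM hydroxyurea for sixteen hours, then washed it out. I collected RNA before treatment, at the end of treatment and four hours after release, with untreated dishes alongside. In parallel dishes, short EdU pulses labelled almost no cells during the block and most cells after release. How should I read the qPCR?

Use the standard test, and look for a fall during the block followed by a rise after release.

That test misleads when replication fails to restart. In juvenile flukes given 25 mM hydroxyurea for a week, limited evidence indicates that growth resumes within three days while EdU-positive nuclei stay scarce, so a neoblast transcript should remain low. Your post-release pulse labelled most cells, which shows directly that DNA synthesis restarted under your conditions.

Normalise the candidate to stable reference genes, then divide each treated value by its time-matched untreated value. Run a replication-dependent histone transcript as a positive control. Across independent replicates, require the candidate to drop during the block and rise with the histone transcript afterwards. It may exceed the untreated level, because release sends many cells through S phase together.

A fall and rebound supports a link to replication. If the candidate stays low while the histone transcript returns, count that against it. You can proceed with the RNA you have, without piloting a gentler dose.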